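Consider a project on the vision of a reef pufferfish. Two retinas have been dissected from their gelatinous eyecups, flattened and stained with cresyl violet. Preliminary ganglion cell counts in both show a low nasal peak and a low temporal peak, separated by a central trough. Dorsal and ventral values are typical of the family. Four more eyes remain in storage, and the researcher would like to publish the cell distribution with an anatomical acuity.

Two matching maps with plausible margins seem persuasive, but low peaks along an interrupted meridian should first be treated as a suspected preparation artefact. Thick vitreous can stay attached to precisely this strip and prevent its cells from taking up dye. A continuous streak then appears divided, and its maximum may be underestimated two- to threefold. The periphery cleans more easily and counts normally, while two eyes handled alike can share the fault.

Begin by moving between the trough, the peaks and the margins under constant illumination. Look for crisp, well-coloured cells in every region. Wide spaces between such cells show real scarcity. Washed-out fields provide no usable count, and a peak measured there is not even an upper limit.

If pale fields cross the likely streak, turn to the stored eyes, allowing for several failures. Remove the vitreous thoroughly while sparing the cell layer, inspect the centre and meridian again, and note anything left. Mount each retina ganglion side up, dry it overnight in formalin vapour, stain it and repeat the inspection.

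On an evenly stained mount, sample about 200 sites, seeking a coefficient of error under 0.1, and halve the grid size around the peak. Retain any indistinguishable displaced amacrine cells and declare this. They occur mostly outside the specialisations of reef fish, so subtracting a fixed proportion tends to depress the peak.

Multiply the lens radius in millimetres by 2.55 to obtain f, and find a = arctan(1/f) in degrees. With peak density D in cells/mm², acuity is √D/(2a) cycles/degree.

Finally, consult cone topography and related species, allowing for body size. Shallow reef fish typically fall within 4–27 cycles/degree, and behavioural values usually lie below anatomical ones. Evidence for how much error vitreous causes is limited, so compare your own old and new mounts. If both peaks persist in clean, uniformly stained retinas, accept them.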